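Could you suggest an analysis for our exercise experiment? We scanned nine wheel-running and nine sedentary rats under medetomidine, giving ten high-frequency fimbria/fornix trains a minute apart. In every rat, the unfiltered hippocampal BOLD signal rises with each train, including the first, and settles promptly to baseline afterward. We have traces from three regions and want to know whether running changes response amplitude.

Your first hippocampal responses all recover promptly, which settles the plan. Pooling becomes misleading when some sessions remain elevated after the opening train, suggesting afterdischarges, because those sessions also respond differently to later trains. Your animals show a single pattern, so ordinary group averaging is appropriate.

Express responses as percent change from the 12 seconds before each train. Average the stable late trains, five to ten, to obtain one value per rat and region. Compare all nine runners with all nine sedentary rats using Welch's t-test, allowing for the three regional comparisons.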